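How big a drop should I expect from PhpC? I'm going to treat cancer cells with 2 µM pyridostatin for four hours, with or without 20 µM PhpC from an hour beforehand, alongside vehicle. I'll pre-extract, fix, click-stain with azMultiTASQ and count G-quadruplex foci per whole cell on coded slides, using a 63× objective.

The usual fear is that a weak binder like PhpC won't compete, but adding it first against a low ligand dose gives it its best chance.

I'd think more about reading a difference between totals as the amount prevented. An intervention can remove signal by one route and add it by another, leaving you to see only the balance.

Here PhpC may curb pyridostatin's foci while supplying others. On its own, in this protocol, it can lift nuclear counts by about half and cytoplasmic counts more than fourfold. That rise is unexplained and not widely confirmed, but you could see no drop, or an increase, and mistakenly call PhpC inactive.

What you should expect is a weaker response to pyridostatin, measured from a PhpC-only baseline. Include slides given just 20 µM PhpC for five hours, and split your counts into nuclear and cytoplasmic. Then test whether adding pyridostatin raises counts less over PhpC than over vehicle, by ratio and by subtraction.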